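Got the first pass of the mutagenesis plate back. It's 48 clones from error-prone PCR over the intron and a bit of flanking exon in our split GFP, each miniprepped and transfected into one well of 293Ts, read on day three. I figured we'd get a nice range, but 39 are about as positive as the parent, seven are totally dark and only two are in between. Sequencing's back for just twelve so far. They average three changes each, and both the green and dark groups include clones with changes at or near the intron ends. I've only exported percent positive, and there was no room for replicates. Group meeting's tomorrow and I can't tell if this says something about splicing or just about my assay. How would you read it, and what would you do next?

I suspect the assay is flattening your range. With many plasmids per 293T cell, even poor splicing can score positive. Many intron mutations really are harmless, though, so present this as a preliminary screen that detects severe defects.

1. Tonight, export median GFP intensity and overlay histograms with the parent, checking for off-scale cells. Dimmer clones among the 39 would reveal hidden intermediates.
2. Map the twelve sequences, separating invariant splice bases from nearby positions and exon changes. Consensus donor flanks can keep a reporter green despite one change in the GT, so check whether dark donor mutants have two hits: both bases, or one plus a flank. Dark clones could also reflect coding mutations or failed transfections.
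3. Finish sequencing, then retest the dark, intermediate and several green clones in triplicate at 24 to 48 hours, using tenfold less reporter, carrier DNA and a red transfection marker.
4. Confirm splicing changes by RT-PCR on DNase-treated RNA.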